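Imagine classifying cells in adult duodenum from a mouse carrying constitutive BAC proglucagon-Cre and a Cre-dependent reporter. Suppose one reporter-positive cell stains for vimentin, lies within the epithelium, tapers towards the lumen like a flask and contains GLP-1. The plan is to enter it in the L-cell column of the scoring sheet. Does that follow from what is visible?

Start with what produces each signal. The reporter records recombination, which this driver causes in both L cells and villus stroma in mouse small intestine. Calling a labelled cell an L cell therefore goes wrong when it is a GLP-1-negative mesenchymal cell in the lamina propria.

Vimentin occurs in some cells of both populations, so it cannot separate them. Identity must then follow from position, shape and hormone content together. This cell is epithelial, has an enteroendocrine shape and contains GLP-1, so all three agree. Enter it as an on-target L cell.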